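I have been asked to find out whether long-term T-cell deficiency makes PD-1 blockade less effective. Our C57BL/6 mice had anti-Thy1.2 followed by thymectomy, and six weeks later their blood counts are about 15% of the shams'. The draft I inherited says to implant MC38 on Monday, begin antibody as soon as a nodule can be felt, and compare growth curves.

My worry is that early start. The surviving T cells still work, and they may be enough to control a tiny MC38 tumor. Both hosts could respond, and I would wrongly call the deficiency harmless.

Simply waiting might not help either. Larger MC38 tumors respond in some laboratories and resist in others, so I need to check ours. I'll pilot anti-PD-1 against isotype at several sizes, including 100–200 mm³, in both hosts. If one size separates them, I'll use it.

If large tumors resist even in shams, I'll randomize mice with 100–150 mm³ thigh tumors and give all four arms 12 Gy locally plus 4 mg/kg intraperitoneal cisplatin on day 0. Antibody or isotype follows at 10 mg/kg intraperitoneally on days 2, 5 and 8. Released antigen probably makes T-cell expansion limiting, so shams may benefit while depleted mice do not.

The evidence for that regimen is thin, so I'll pilot it too. My test will be host × treatment × time on log volume in a mixed model, and I'll report every setting tried.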